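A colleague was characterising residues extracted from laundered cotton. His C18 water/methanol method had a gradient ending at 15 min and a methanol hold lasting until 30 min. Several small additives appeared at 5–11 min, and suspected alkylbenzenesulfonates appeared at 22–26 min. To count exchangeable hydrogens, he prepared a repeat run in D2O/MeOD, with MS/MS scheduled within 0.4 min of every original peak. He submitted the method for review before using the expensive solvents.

Most people would start by copying the retention times, as he did. That should suit the additives, but it could miss the sulfonates entirely. In D2O/MeOD, surfactants with a polar head and long apolar tail that normally elute in the hold can come up to about 10 min earlier, bunched into sharper peaks near the gradient's end. He should revise the method as follows.

1. Sort the targets by structure and by whether they elute in the gradient or the hold. Keep about ±0.4 min for gradient peaks initially.
2. For every late peak, acquire and match from 13 min to beyond its original time, since some may not move. Look first at 15–18 min. This is the most important change.
3. Calculate precursors for n hydrogens on O, N or S in the neutral molecule. Relative to the normal ions, [M+D]⁺ gains (n+1) × 1.00628 and [M−D]⁻ gains (n−1) × 1.00628. A sulfonic acid with one such hydrogen therefore keeps its negative-ion mass. Isolate about 1 m/z, and watch for carbon-13 peaks just 0.0029 Da below a single deuterium shift.
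4. Use an inclusion list. Expect to lose about half the signal on average, and weak negative ions may disappear, although sharpened peaks can grow taller.
5. Inject standards, including late surfactants, in both eluents. Plot deuterated against normal retention, then tighten the gradient and hold windows separately.
6. Confirm each pair by accurate mass, corresponding fragments and consistent movement of homologues. Fragments can acquire deuterium in the collision cell even when their precursor has none.

If a sulfonate seems absent, he should search the earlier full scans before lengthening the run. The evidence for this shift comes from one laboratory and column type, and its mechanism is unsettled, so his standards must establish its direction and size.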